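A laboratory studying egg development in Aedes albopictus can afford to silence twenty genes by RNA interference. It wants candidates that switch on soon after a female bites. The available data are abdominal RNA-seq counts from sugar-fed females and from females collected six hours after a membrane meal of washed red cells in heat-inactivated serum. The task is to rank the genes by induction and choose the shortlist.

A shortlist inherits the conditions of the meal behind it. These counts describe a processed diet. Blood components can remain active in the midgut for hours, and heating disables some of them. Hundreds of genes may be affected, including some involved in oogenesis, mostly with lower expression after the heated meal. Good candidates may therefore look unresponsive.

Before ranking, obtain a matched unheated group.

1. Divide each donor's serum. Heat half at 56°C for 30 minutes, and keep half fresh or promptly frozen.
2. Mix each portion 1:1 with the same washed red cells.
3. Feed both meals and sugar in parallel. At six hours, collect at least four pools of five abdomens per group.
4. Estimate all three contrasts with confidence intervals.

Rank genes on unheated versus sugar, the closest approximation to biting. Unheated versus heated shows which candidates heating obscures, while heated versus sugar describes only the processed diet. Evidence for this effect is narrow, so measure it in your colony and confirm the leading candidates by RT-qPCR before silencing them.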